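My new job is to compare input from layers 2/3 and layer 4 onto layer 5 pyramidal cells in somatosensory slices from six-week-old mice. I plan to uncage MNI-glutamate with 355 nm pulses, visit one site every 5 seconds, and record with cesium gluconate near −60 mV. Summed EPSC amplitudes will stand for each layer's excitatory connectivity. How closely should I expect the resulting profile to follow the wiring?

This measurement counts a connection only if its source fires, and the stimulus also reaches cells whose job is to prevent firing. Wherever an opposing element responds faster than the one being probed, the output reports what survives the opposition. If that opposition varies from place to place, even the proportions go wrong.

Uncaged glutamate excites parvalbumin (PV) interneurons, which fire ahead of excitatory cells and probably veto some of their spikes. Both layers should therefore read low. I couldn't deduce which suffers more, but in this preparation it is layer 4: removing the PV contribution raises its input by roughly two thirds, against two fifths for layers 2/3. The evidence for those sizes is thin. Still, I should expect to understate layer 4's share, and no single multiplier will fix that.

To get closer, I need PV cells quiet just around the flash, which halorhodopsin achieves without the epileptiform activity of GABA-A blockade. I'll use PV-Cre mice injected with Cre-dependent eNpHR3.0 virus 2–4 weeks earlier, checking expression across both layers. Each cell gets one ordinary map and one with 593 nm light from 7 ms before to 60 ms after every pulse. I'll report each layer's silenced-to-control ratio, and present the silenced profile as the better estimate, though still a lower bound.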